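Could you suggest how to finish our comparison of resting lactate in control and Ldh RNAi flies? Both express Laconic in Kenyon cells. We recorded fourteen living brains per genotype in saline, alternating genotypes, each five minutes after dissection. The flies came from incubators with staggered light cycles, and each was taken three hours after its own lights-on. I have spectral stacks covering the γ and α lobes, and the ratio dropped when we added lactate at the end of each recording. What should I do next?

Go ahead and analyze the live recordings. Live imaging becomes an obstacle when a queue of brains at the microscope spreads collection across the circadian day or leaves some waiting longer after dissection. In that case, 30 to 45 minutes in ice-cold 4% paraformaldehyde lets you collect together and read resting differences later. Your staggered incubators and uniform delay have already matched the samples, so there is no reason to repeat the work in fixed tissue.

Unmix the background from the stacks taken before lactate addition. Outline the γ and α lobes with the genotype labels hidden, and divide acceptor by donor intensity in each. Keep one ratio per lobe type per brain, then report the genotype difference with a confidence interval, accounting for imaging day.

The drop after added lactate shows that your sensor works and that high ratios correspond to low lactate. If knockdown depletes the resting pool, the γ ratio should be elevated, while the α lobes, which have little Ldh, should match controls. Describe any change as relative, since you have no concentration calibration.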